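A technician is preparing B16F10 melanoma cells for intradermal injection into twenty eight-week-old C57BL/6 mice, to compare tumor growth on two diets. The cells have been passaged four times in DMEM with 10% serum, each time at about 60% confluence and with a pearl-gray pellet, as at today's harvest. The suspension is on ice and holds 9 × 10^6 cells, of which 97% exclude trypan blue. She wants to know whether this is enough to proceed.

A hasty rejection of these cells as too pale for melanoma would waste a good batch, as follows from how the measurements arise.

Tumor formation depends on both the number of living cells and their readiness to grow. Trypan blue reports intact membranes, so it measures only the first. The second suffers when B16F10 reaches 80–100% confluence, where cells turn dendritic and pellet black, probably because they are differentiating. A viable count therefore overrates a blackened culture, which should be replaced from frozen stock.

These cultures were always harvested near 60% and stayed gray. The crowding that makes the count misleading never occurred, so the ordinary calculation applies:

Viable cells = 9 × 10^6 × 0.97 = 8.73 × 10^6.

At 2 × 10^5 per mouse, twenty mice need 4 × 10^6, which leaves plenty for syringe losses. She should inject within the hour, confirm that each bleb moves with the skin, and measure tumors on day 4 as usual.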